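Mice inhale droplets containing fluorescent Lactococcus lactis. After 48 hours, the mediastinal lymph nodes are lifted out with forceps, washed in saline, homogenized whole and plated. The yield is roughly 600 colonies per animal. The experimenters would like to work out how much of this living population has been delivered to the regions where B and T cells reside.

The nodes were homogenized whole, with capsule and lymphatic stumps included. Lymph passes through these structures first, and bacteria can stop there, sheltered from washing.

The plate therefore measures N = S + C + B + T, where the terms denote bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Delivery concerns B + T. Since S + C can reach hundreds or about a thousand, N = 600 is compatible with almost no delivery. Evidence for that magnitude is narrow, so the terms must be measured for Lactococcus.

Separating them requires preserved anatomy, hence untrimmed, fixed nodes from additional mice. Recognizing the zones requires B220 and CD3 staining. Sampling them fairly requires scanning entire sections at several depths. Count intact bacteria in each compartment, giving s, c, b and t, and estimate each animal's delivered fraction as (b + t) / (s + c + b + t).

Imaging a fraction f misses all interior bacteria with probability exp(−(B + T) × f), or more if they cluster, so section generously. Finally, fluorescence cannot establish life, which is why culture must continue alongside.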